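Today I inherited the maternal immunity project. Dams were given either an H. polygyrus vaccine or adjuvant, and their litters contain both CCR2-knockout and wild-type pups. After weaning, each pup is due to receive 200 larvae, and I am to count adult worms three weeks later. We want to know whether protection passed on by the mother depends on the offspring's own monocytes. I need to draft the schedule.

Knockout pups from adjuvant-only dams will have neither immunity nor normal monocyte recruitment. They could die of gut bleeding as larvae emerge on days 7–9, well before my count. I'm extrapolating from sparse evidence, so I'll pilot a few knockouts from both kinds of dam, with humane endpoints and close observation over days 6–10. If they deteriorate, I'll collect that group and matched wild types on day 5 to measure establishment. I'll record survival throughout and base the late comparison on knockout versus wild-type pups of vaccinated dams.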